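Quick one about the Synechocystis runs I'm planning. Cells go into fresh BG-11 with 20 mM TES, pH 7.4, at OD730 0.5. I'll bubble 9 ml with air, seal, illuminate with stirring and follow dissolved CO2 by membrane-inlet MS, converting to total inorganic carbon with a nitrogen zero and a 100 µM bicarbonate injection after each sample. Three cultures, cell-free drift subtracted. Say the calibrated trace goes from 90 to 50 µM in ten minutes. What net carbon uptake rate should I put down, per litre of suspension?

The membrane passes dissolved CO2 but not bicarbonate, so the instrument sees only a small share of the inorganic carbon, somewhat under a tenth at pH 7.4. Your bicarbonate injection converts that signal to total carbon, and the conversion holds as long as the pH stays put. Photosynthesis tends to make the medium more alkaline, which would lower the CO2 share and look like extra uptake, so it is worth seeing how far the pH could move.

TES is almost at its pKa here, and 20 mM gives a buffer capacity of roughly 11 mM per pH unit. Removing 40 µM of carbon consumes about 40 µM of protons, or a little more with nitrate assimilation. That raises the pH by roughly 0.004 units and changes the CO2 share by about 1%, equivalent to around half a micromolar on your trace. The buffer has it well covered, and you don't need a correction.

The rate is therefore (90 − 50) µM divided by 10 minutes. Put down **4.0 µmol of carbon per litre per minute**, or 240 µmol per litre per hour, as net uptake at OD730 0.5, with the cell-free drift already subtracted. In the 9 ml chamber, that corresponds to 0.36 µmol taken up over the run. Calculate the rate for each of the three cultures and report their mean and standard deviation.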